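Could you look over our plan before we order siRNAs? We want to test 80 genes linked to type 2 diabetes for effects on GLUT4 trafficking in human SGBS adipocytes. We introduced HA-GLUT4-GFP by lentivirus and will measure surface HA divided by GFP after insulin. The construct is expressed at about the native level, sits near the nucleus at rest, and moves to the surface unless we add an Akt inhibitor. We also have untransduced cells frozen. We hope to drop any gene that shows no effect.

First establish that the reporter responds to gene depletion. It can pass all your checks and still miss most knockdown effects on endogenous GLUT4, so you could discard real regulators. Screen endogenous GLUT4 in the untransduced cells if you can. Otherwise, qualify the reporter.

1. Differentiate both lines and transfect them in parallel with non-targeting siRNA and siRNAs against about ten regulators, including RAB10, STX16, TRARG1, STX6 and VPS45. Confirm comparable depletion. Do not depend on AKT1/2 or TBC1D4, whose knockdowns can mislead.
2. Give zero, 0.5–1 nM or 100 nM insulin for 20 minutes in bicarbonate-buffered medium.
3. Stain untransduced cells live, cold and without glucose using an antibody against extracellular GLUT4, then fix. Try LM052 for human adipocytes, and confirm that GLUT4 knockdown reduces staining. If it fails, use plasma membrane fractionation supported by glucose uptake.
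4. Stain surface HA in reporter cells and surface transferrin receptor (TfR) in both lines. Examine total GLUT4 separately, because protein loss can cancel out of your ratio.
5. For each line, cargo and dose, calculate response = knockdown signal / non-targeting signal. Across genes, fit reporter-line response = intercept + slope × untransduced response.
6. Accept the reporter if the GLUT4 slope approaches one and the scatter matches replicate noise. TfR is endogenous in both lines, so a TfR slope near one alongside a flat GLUT4 slope points to the reporter. If both are flat, investigate transfection and noise.

Rescaling cannot rescue poor agreement. Before dropping any important gene, retest it on endogenous GLUT4 in untransduced cells. The direct evidence for this problem comes from one construct in mouse adipocytes, so this comparison is how you learn whether yours shares it.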